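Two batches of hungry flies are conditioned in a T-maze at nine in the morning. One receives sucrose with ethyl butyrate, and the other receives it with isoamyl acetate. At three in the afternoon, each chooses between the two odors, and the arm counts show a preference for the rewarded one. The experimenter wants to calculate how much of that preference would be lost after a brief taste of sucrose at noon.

Each batch yields (R − U)/N, where R flies choose the rewarded odor, U choose the other, and N is the total. If learning contributes m and odor bias contributes b, the batches score approximately m + b and m − b. Their mean estimates m.

Now let the noon meal suppress a fraction d of learned approach. Treated flies score m(1 − d), giving d = 1 − treated/control, provided that controls clearly remember.

Crucially, d depends on the setting. It is near zero in maze tubes or with a novel odor, so extra replication there will not help. It can be large in unscented housing vials. That also holds after training in vials, so context mismatch cannot account for it.

At noon, therefore, give five minutes on dried sucrose paper in agar vials matching the starvation housing, with no added odor. Give controls plain paper, return both to sugar-free agar, and test at least ten reciprocal pairs each.

Here d measures lost expression rather than erasure. Its dependence on setting comes from one laboratory, and adding a maze-exposed group lets you check it.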